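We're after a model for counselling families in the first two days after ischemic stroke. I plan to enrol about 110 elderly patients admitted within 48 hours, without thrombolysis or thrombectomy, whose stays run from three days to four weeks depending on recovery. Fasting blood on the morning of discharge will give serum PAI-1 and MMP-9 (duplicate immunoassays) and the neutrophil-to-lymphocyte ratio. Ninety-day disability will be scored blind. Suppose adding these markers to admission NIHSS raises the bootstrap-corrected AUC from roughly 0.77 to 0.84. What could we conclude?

Let's draw a timeline. We want to counsel families by day two, but we draw blood between day three and day 28, on a date determined by recovery. Admission NIHSS knows only how the patient started. The markers come from someone who has since improved, deteriorated or developed pneumonia, so our comparison changes both the measurements and how much of the future they can see.

Could timing cancel because everyone is sampled at discharge? It would need to be unrelated to outcome, whereas our quick recoverers are sampled early and our disabled patients late. These markers change over days to weeks. Complications may raise them in poor recoverers, while the fading acute response may lower them. Either pattern can encode the hospital course, so we cannot even treat the gain as an upper bound on early performance.

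Is this enough to explain 0.07 of AUC? It easily could be, since the course over those weeks says a great deal about disability at day 90. Bootstrapping corrects overfitting, but every resample retains the same timing problem. Adjusting for length of stay wouldn't recover the missing early concentrations either.

We could conclude only that discharge markers add information to admission NIHSS among patients surviving to discharge, possibly information already obvious at the bedside. We could not claim an AUC of 0.84 for early counselling. For that, we should draw blood in a fixed window within the first 48 hours, retain patients who later die, and compare against NIHSS and age.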